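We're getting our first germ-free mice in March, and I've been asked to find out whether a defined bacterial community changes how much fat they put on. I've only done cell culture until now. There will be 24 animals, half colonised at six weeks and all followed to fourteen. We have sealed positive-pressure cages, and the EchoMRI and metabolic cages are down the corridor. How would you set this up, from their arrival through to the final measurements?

I'd keep the mice sealed until fourteen weeks and make body composition a terminal measurement, because a trip to shared equipment ends their controlled microbial status. Get trained by gnotobiotic staff first, and rehearse sterile cage changes with two people in a biosafety cabinet.

Have the mice arrive at four to five weeks, ideally all one sex. House them in pairs, giving six cages per arm, since the cage is your experimental unit. Use one batch of sterilised diet, and confirm sterility by faecal culture and 16S qPCR.

At six weeks, randomise cages, balancing weight. Gavage 100 to 200 µl of anaerobically prepared community, repeat two days later, and give controls sterile vehicle. Weigh mice and food at cage changes, handling germ-frees first. Test pellets fortnightly for contamination and engraftment.

At fourteen weeks, scan live for lean mass and cull on the same day, alternating groups. Make gonadal, inguinal and interscapular brown fat weights your primary outcome. The huge germ-free caecum, which shrinks with colonisation, inflates body weight and can be variably misread as fat, so scans could hide a real gain. Rescanning without it can add its own error. Have one person remove and weigh the full caecum, then a second, blinded to group, dissect the pads to fixed boundaries. Compare grams, using lean mass to adjust for size, and bank plasma, liver and caecal contents.

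Skip the metabolic cages unless energy balance is essential, in which case use a separate cohort. If you need a fat time course, budget for extra mice to dissect at each age.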